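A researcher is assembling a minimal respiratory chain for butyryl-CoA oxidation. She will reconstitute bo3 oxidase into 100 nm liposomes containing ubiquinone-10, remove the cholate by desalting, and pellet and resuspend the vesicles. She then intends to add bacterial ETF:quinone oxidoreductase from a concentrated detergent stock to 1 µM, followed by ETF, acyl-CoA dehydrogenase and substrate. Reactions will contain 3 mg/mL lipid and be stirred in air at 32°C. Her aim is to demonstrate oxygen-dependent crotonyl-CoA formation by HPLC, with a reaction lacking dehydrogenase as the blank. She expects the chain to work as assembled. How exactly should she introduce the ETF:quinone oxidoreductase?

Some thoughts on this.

My first concern is whether this enzyme can join a bilayer that has already formed. A protein spanning the membrane would usually need detergent-assisted reconstitution, but ETF:quinone oxidoreductase is monotopic, dipping a hydrophobic surface into one leaflet to reach ubiquinone. It should bind as its detergent is diluted, and adding it from outside leaves it facing ETF, which is the orientation she needs.

Would the accompanying detergent harm the vesicles? Lipid at 3 mg/mL is roughly 4 mM. If the stock contained, say, 1 mM dodecyl maltoside, a hundredfold dilution would give one detergent molecule per 400 lipids, far short of solubilisation. Slight proton leakage would do no harm, since she is measuring product formation and a leak relieves back pressure on the oxidase. Crowding also looks unimportant, as 1 µM enzyme gives only about twenty copies per vesicle.

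Ubiquinone-10 stays in the membrane, where both enzymes can reach it, and oxidase in either orientation can draw on that pool. Stirring in air should supply enough oxygen to pull the chain forward. The remaining issue is attribution. Acyl-CoA dehydrogenase and ETF can pass electrons slowly to oxygen themselves, and a blank without dehydrogenase would not reveal that contribution.

I expect, with fair confidence, that direct addition will work as planned. She should pipette the concentrated stock slowly into the stirred, resuspended proteoliposomes to 1 µM, ideally at around one or two percent of the reaction volume. After five to ten minutes at 32°C, she can add ETF and dehydrogenase and start with butyryl-CoA, with no further detergent removal. One parallel reaction receiving stock buffer in place of the oxidoreductase will show how much crotonyl-CoA depends on the chain.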